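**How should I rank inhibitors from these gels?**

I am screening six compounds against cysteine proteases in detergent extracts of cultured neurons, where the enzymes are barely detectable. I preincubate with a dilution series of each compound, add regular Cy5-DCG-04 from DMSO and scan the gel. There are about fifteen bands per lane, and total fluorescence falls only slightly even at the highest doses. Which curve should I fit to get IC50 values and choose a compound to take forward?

**Best answer**

Redo the labelling before fitting anything. Regular Cy5-DCG-04 is an ethyl ester, and in an extract with little protease, most of its bands may be unrelated proteins. Their signal won't respond to active-site inhibitors, so even a good compound can look weak. Subtracting a control lane won't reliably recover a faint target hidden beneath them.

The most useful change is to turn the probe into its free acid. Cells do this with esterases, but extracts may do it poorly.

1. On the day, add 8 µl water and 1 µl of 100 mM NaOH to 1 µl of 1 mM probe in DMSO. You now have 100 µM probe in 10 mM NaOH and 10% DMSO. Keep it dark at room temperature for one hour and then use it, because prolonged base treatment can damage it.
2. Put your extract in 50 mM sodium acetate, pH 5.5, with 2 mM DTT. Preincubate aliquots for 30 minutes with vehicle, your compounds or 10 µM E-64.
3. Add 0.5 µl probe to each 50 µl reaction for 1 µM. The buffer easily handles the resulting 0.1 mM NaOH.
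4. Leave for an hour at room temperature, protected from light. Heat in reducing SDS sample buffer, run equal protein loads and scan.
5. Quantify each E-64-sensitive band separately. Subtract the signal at that position in the E-64 lane, normalise to vehicle and fit against dose. These are apparent IC50 values, so keep all timings identical.

The case for hydrolysis is qualitative, so start with four lanes: ester and acid, each with and without E-64. You want competed bands retained and the rest reduced. If they are faint, pick the labelling time with the best signal relative to background. If they vanish, check the treated probe by mass spectrometry for the expected 28 Da loss.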